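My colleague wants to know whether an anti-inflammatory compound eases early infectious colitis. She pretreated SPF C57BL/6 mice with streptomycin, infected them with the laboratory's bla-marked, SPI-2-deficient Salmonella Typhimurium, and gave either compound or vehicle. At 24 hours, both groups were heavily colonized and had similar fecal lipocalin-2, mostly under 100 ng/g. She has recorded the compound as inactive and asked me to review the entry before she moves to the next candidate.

The compound has not yet had a fair test. The vehicle mice were below the 200 ng/g inflammation threshold, so there was almost no colitis to ease. In some SPF colonies, the community left by streptomycin lets a SPI-2 mutant grow densely with little early inflammation, although SPI-1 is functional. Ampicillin pretreatment is more dependable and can yield around 100 times as much lipocalin-2 on day one.

She should verify that the strain is ampicillin-resistant, since leftover drug could suppress a sensitive inoculum. Each mouse should then receive 20 mg ampicillin sodium salt in 50 µL sterile water by gavage, once, followed 24 hours later by 5 × 10^7 CFU orally.

Because this advice rests on limited evidence, she should start with vehicle mice alone. She needs low lipocalin-2 before infection, then values well over threshold, about 10^9 CFU/g feces and histological cecal inflammation a day later. Once those hold, she can retest the compound with ampicillin in both arms, keeping the streptomycin results out of that comparison.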